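An adhesive microscope slide is meant to hold a tissue section throughout staining. Yet slices of polyurea-crosslinked silica aerogel, a stiff porous implant, readily come off in the baths, possibly because they barely touch the thin coating. The gap suggests that the body absorbed the implant.

In an overlay assay, molten agar carrying test bacteria is poured over spots of antimicrobial. Some poorly diffusing peptides then inhibit growth far from their source, probably because pouring sweeps them along, and an inactive neighbour gets the credit. Both methods assume that material stays put during the very step that moves it.

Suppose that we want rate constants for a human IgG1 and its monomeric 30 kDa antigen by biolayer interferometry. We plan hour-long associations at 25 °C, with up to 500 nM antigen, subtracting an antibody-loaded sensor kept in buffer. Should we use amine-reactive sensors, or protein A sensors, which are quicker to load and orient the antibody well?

One option relies on a reversible attachment surviving a change of solution. If it fails, the measurement describes less material than we think. Here the antibody corresponds to the section or peptide, and the antigen well to the bath or poured agar. Lost antibody subtracts from the binding signal: shedding a tenth of a 5 nm load cancels half of a 1 nm response. The curve would flatten early and low, probably inflating the observed rate.

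Unlike simple washing away, however, this loss can be triggered by binding itself. Some antibodies leave protein A faster once they hold antigen, so even a steady buffer reference cannot show that a plateau is equilibrium.

Choose the amine-reactive sensors, which attach the antibody covalently. To qualify protein A for later work, follow equally loaded sensors for up to two hours in 500 nM antigen, unrelated protein and buffer, and test antigen against an unrelated antibody. A raw trace that falls faster than the reference only for the matching pair indicates release. Accept long capture runs only if their shapes and constants match the covalent ones.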